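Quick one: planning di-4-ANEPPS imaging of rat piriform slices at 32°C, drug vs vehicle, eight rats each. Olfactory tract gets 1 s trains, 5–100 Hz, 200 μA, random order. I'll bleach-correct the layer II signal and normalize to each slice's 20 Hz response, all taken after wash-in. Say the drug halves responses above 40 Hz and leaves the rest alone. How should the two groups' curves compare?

Let's follow a layer II cell through the session. It sits at 32°C, equilibrates with drug or vehicle, and then receives anywhere from 5 to 100 volleys in a second. Faster trains bring more pulses, so we can't attribute the curve's shape to frequency alone. But both groups receive the same pulses at each frequency, so this can't create a difference between them.

Between trains, the cell recovers from synaptic depression while gradually accumulating light exposure. Could it be in a different state by the end? Somewhat, but to distort our comparison, that drift would have to fall selectively on fast trains in one group. With random order and ordinary recovery intervals, we should mostly get scatter.

Now we check the denominator. We measure the 20 Hz response after wash-in, which would matter if the drug changed it. By our premise it doesn't, so normalization preserves the effect.

We should see the curves overlap from 5 through 40 Hz, with both equal to 1 at 20 Hz by construction. Above 40 Hz, the drug curve should sit at about half the vehicle curve. For example, wherever vehicle reads 1.4 in that range, drug should read about 0.7.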